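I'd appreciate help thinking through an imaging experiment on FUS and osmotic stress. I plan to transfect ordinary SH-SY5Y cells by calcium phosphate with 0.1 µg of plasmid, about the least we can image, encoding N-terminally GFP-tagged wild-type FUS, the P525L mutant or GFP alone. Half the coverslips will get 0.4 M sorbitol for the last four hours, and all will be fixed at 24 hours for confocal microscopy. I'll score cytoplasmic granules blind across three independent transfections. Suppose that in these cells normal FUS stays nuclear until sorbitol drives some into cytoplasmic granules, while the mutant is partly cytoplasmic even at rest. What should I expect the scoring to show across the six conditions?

Localisation by GFP fusion works best for soluble proteins whose behaviour changes little when extra copies are added. FUS meets that assumption imperfectly, because it condenses in a concentration-dependent way and the plasmid adds to an endogenous pool. Calcium phosphate also delivers DNA unevenly, so a few cells will be bright even at 0.1 µg. To spoil the comparison, however, expression would have to drive wild-type FUS into cytoplasmic granules in a substantial share of resting cells. With minimal DNA, only 24 hours of expression and an intact C-terminal import signal, that is unlikely. Excess wild-type protein should mostly enter the nucleus, where any puncta fall outside the score. The untreated wild-type coverslips test this directly.

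Sorbitol treatment, commonly used on robust lines such as HeLa, also assumes that cells stay attached and retain a readable cytoplasm. SH-SY5Y cells have little cytoplasm and adhere less firmly, so four hours at 0.4 M may cause shrinkage and some death. This could lower the number of scorable cells, but it would have to be extensive to conceal the response stipulated here. A nuclear counterstain allows dying cells to be excluded, and GFP alone shows whether shrinkage creates false puncta.

The expected scoring therefore follows the supposed biology. GFP alone should be diffuse, with essentially no granules, with or without sorbitol. Wild-type FUS should be nuclear with almost no cytoplasmic granules at rest, then show a clear rise in granule-positive cells after sorbitol while retaining nuclear signal. Untreated P525L should show obvious cytoplasmic fluorescence, mostly diffuse, with granules in a minority of cells, particularly brighter ones. P525L with sorbitol should show abundant granules, probably matching or exceeding wild type. Diffuse cytoplasmic signal is worth recording separately, because granule counts alone will understate the mutant's resting mislocalisation.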